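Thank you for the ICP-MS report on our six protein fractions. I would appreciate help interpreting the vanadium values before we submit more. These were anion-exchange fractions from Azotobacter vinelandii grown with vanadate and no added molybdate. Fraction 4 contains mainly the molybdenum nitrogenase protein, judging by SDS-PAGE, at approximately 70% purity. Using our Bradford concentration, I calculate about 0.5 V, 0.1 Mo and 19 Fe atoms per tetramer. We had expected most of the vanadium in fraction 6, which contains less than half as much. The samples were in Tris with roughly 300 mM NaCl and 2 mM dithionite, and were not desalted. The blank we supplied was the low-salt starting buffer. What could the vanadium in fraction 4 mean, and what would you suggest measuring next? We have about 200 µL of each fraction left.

The first thing to exclude is vanadium co-eluting with the protein, either as free vanadium species or on another protein. Vanadate binds anion exchangers, and dithionite reduces it to vanadyl, which sticks to proteins. Your low-salt blank controls for neither this nor contamination from the salt.

The main band also needs confirming, since these growth conditions favour VFe protein, whose large subunits run close to those of MoFe protein. Even within the 30% impurity, VFe protein could explain your vanadium. The low Mo and 19 Fe, against 2 and 30 expected, suggest incomplete cofactor loading, although Bradford error and purity make the ratios approximate.

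MoFe protein (NifDK) carrying FeV cofactor is also a real candidate, especially if your strain lacks vnfDGK and anfDGK. In Mo-depleted medium with vanadate, such cells can accumulate abundant NifDK and reduce acetylene to ethylene and some ethane. Insertion of FeV cofactor would explain that, but it is unproven, and your data cannot establish it.

I would first buffer-exchange 100 µL each of fractions 4 and 6 using rinsed 30 kDa filters, anaerobically because oxygen damage can release cofactor metals. Submit the retained protein, first filtrate and a matched salt and dithionite blank for V, Mo and Fe, and remeasure protein afterwards. Vanadium that washes through was free or loosely bound, so future samples would need desalting.

Send another 20 µL of each for LC-MS/MS to distinguish NifDK from VnfDGK, and freeze the remainder. Retained vanadium with substantial VnfDGK suggests that VFe protein simply eluted earlier than expected. If VnfDGK is scarce, purify a fresh preparation further and check whether vanadium and ethane formation from acetylene both track NifDK, which would support FeV cofactor insertion.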